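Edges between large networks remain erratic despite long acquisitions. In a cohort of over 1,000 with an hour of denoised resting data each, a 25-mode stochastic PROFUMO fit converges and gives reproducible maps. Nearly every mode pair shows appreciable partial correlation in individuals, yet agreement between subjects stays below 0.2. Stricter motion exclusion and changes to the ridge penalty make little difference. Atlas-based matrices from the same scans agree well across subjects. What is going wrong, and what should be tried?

The likeliest problem is that 25 modes is too few. Each large mode probably forces temporally distinct subnetworks into one time course, which reflects a different mixture in each person. Shared signal from unmodelled networks also survives partialling, giving dense, inconsistent edges despite reproducible maps. More data or regularisation cannot fix that.

I'd refit the full cohort at 100 and 150 modes, piloting on about 200 subjects to check the setup, and look for sparser matrices with better agreement. First count the non-empty, non-artefactual modes at group and subject level. If few survive, smooth uniformly to about 5 mm FWHM and skip subject-level SVD reduction.

Larger stochastic PROFUMO fits generally keep the broad networks and add overlapping modes for their subcomponents. Find your large networks by matching maps one to one with the 25-mode fit, and keep the extra modes in the partial correlations. Shrinkage towards the group prior can also raise agreement, so recompute edges from time courses regressed from the data without that prior, and check that split halves still identify individuals.

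The second candidate is spatial overlap, which makes time courses hard to separate and lets shared signal move between maps and edges. Check whether the most overlapping pairs are the worst, and compare full with partial correlations. Make sure the atlas comparison uses the same measure, since full correlations usually agree better.

Before refitting, also compare matrices between runs within each person. Good agreement there suggests stable individual differences, possibly in mode definition, while poor agreement suggests unstable estimation. You can also merge your atlas parcels into about 25 networks, or compare ICA with dual regression at 25 and 100 dimensions, but these split networks as dimensionality rises and may not behave like PROFUMO. If the larger fit doesn't help, use the atlas for edges and keep PROFUMO for maps and amplitudes.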